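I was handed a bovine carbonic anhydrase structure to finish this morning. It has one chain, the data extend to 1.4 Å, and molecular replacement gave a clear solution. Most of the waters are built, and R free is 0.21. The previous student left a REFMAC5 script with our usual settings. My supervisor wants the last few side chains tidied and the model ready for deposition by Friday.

Does the script need changing? It adds riding hydrogens, which I would switch off for REFMAC5 work at worse than 3 Å, where they tend to push R free up by around half a percentage point. These data reach 1.4 Å, so that concern does not apply. Riding hydrogens are standard here and help with both contacts and scattering. There are also enough observations to define the model without homologue or jelly-body restraints. I will keep the hydrogens and automatic weighting, fix the side chains, refine as usual and validate.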